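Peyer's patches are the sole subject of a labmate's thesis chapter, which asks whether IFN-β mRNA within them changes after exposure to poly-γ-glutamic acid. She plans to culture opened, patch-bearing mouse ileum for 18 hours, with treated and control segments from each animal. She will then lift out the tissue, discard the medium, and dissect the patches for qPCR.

Discarding medium matters when the question concerns the whole explant, because villi shed overnight can carry an IFN-β response to this polymer that the retained tissue does not clearly show. Her question, however, is confined to patches, and those stay on the segment. Dissection gives her exactly the sample she needs.

She should trim the patches consistently, subtract reference Cq from target Cq, and calculate 2^−(treated ΔCq − control ΔCq) for each mouse. Approve the plan unchanged, with the result reported as expression in patches.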